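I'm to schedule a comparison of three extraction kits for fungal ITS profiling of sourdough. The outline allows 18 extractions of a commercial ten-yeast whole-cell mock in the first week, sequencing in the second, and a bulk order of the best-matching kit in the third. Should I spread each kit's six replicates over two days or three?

However I spread them, all 18 lean on one product's stated composition. Repeats reduce scatter, but an offset belonging to the reference survives averaging and can favour a method with the opposite bias. If one yeast reads high in this preparation, I might order whichever kit extracts it worst.

For yeasts that is only a suspicion. Among bacterial mocks, though, ATCC's 20-strain cells can give over 30% Bacillus for a nominal 6% with otherwise reliable methods, and no one knows why.

A mock can miss its label for its own reasons, so I'll divide the replicates between two suppliers' whole-cell mocks. Each kit gets one of each on three days, plus blanks, and matching DNA joins the sequencing run. That should show whether errors follow the kit or the product. Before ordering, I'll report and drop from the ranking any mock that all kits severely distort alike while recovering the other.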